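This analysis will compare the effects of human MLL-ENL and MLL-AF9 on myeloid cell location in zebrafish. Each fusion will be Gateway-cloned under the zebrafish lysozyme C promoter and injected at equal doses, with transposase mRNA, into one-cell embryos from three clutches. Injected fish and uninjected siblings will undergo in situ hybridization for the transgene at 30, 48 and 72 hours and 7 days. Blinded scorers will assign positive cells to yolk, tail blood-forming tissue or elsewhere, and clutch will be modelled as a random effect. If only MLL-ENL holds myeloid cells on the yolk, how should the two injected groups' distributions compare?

We start with the plasmid, which is inherited mosaically. Some can reach the yolk syncytial layer and express ectopically, adding yolk signal to both groups. It would have to outnumber real myeloid cells to hide retention, which is unlikely if we score discrete cells and exclude diffuse patches. A myeloid co-stain can confirm their identity.

Next we follow the expressing cells. Early lysozyme C-positive cells normally cross the yolk and disperse, while the tail blood-forming tissue becomes increasingly populated. Both groups should therefore look fairly yolk-heavy at 30 hours.

Finally, transcript becomes stain. Cells that die, silence the construct or escape the probe disappear from our count, especially by day 7, so we compare proportions alongside totals. Uninjected siblings reveal only background, and showing normal myeloid locations would require an endogenous lysozyme C probe. Neither limitation prevents comparing the two fusions.

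If only MLL-ENL causes retention, we expect its fish to keep a larger fraction of positive cells on the yolk, while MLL-AF9 fish shift towards the tail and elsewhere. The gap should be small at 30 hours, clearest at 48 to 72 hours, and noisier by day 7.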